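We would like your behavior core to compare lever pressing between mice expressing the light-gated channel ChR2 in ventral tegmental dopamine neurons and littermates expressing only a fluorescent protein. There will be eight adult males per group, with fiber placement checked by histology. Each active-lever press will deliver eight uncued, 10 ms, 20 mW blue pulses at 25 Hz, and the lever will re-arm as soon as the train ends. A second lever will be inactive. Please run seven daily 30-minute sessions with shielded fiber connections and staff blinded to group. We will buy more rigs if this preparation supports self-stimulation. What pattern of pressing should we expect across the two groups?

Eight pulses at 25 Hz make a train lasting about 0.3 seconds, close to the natural bursts with which ventral tegmental dopamine neurons signal reward. ChR2 closes within tens of milliseconds, so the 30 ms gaps should allow repeated firing. Some pulses may fail to evoke spikes, but reinforcement needs only a burst of dopamine promptly after the press.

Immediate re-arming makes me consider heating. Each train delivers 80 ms of light at 20 mW, or 1.6 mJ. Even nonstop pressing would average only about 5 mW, and one press a second would average 1.6 mW. Any warming should be small, and the fluorescent controls receive the same light per press. Closely spaced trains might release less dopamine each, but that would cap the pressing rate without abolishing the preference.

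Could the lack of a cue prevent learning? The lever provides its own position, feel and movement, and stimulation follows immediately, so there is no delay for a cue to bridge. Mice explore enough to make initial presses, and seven sessions give 210 minutes for slower animals to discover the contingency.

That leaves pressing for the wrong reason. Visible flashes can be mildly reinforcing, but the connections are shielded and any residual light is common to both groups. Dopamine can increase general activity, but that would raise pressing on both levers, which the inactive lever will reveal. With histology identifying misplaced fibers, eight mice per group should be ample for an effect this large.

I expect the ChR2 mice to increase active-lever pressing over the first few sessions, probably reaching hundreds of presses per session with considerable spread between animals, while their inactive pressing stays low. Controls should press both levers infrequently, with little preference. I am highly confident in that pattern, though less so in the exact counts. The preparation should support self-stimulation, and the sessions can run as proposed.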